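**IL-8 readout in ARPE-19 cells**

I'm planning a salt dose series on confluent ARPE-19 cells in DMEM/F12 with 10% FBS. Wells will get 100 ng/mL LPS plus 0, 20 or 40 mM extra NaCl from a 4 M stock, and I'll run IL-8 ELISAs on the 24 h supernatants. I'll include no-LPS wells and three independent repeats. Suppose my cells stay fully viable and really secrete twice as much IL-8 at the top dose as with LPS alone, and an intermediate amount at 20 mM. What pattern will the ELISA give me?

A sandwich ELISA responds to IL-8 held between two antibodies, with colour generated by an enzyme after the sample has been washed away. The question is whether anything in these supernatants could distort that relationship differently across doses.

Extra salt could in principle weaken antibody binding, but it would have to roughly halve recovery to hide the doubling. Adding 40 mM to an already physiological salt concentration is a modest change, and sample dilution makes it smaller still. The top dose needs only 1% by volume of the 4 M stock, so dilution of the medium is negligible. Serum and LPS are the same across the stimulated wells. If secretion did not change, those wells should read alike, because salt does not produce an IL-8 signal itself.

Saturation could compress the differences, since stimulated supernatants may exceed the kit's upper standard. This is handled by the usual pilot dilution series, choosing a dilution that puts all stimulated samples within the standard curve.

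The top dose also adds roughly 75 to 80 mOsm/kg, which could itself stimulate IL-8 production. However, IL-8 secreted in response to osmotic stress is still IL-8, and the doubling is given as real. Osmolarity therefore bears on the explanation without changing the reading. An osmotically matched mannitol condition would be needed only to claim an effect specific to NaCl.

The ELISA should show a stepwise rise, with LPS alone at 1, the 20 mM dose between 1 and 2, and the 40 mM dose at about 2 in relative concentration. The no-LPS wells should be lower if the cells respond to LPS, though probably above zero because ARPE-19 cells secrete IL-8 basally. The twofold ratio applies to concentrations calculated from the standard curve and need not appear in the raw absorbances.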